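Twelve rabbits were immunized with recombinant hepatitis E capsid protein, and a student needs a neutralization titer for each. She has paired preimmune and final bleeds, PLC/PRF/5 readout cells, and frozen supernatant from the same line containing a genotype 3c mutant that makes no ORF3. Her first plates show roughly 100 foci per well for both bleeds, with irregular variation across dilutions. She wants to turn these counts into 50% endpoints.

Work backward from a focus. It marks a particle that entered a cell, and anti-capsid antibody can prevent that entry only by reaching the capsid. Access depends on how the particle left its producer cell. Although ORF3 normally drives envelopment, PLC/PRF/5 cells release enveloped virus at nearly normal levels without it. Flat counts are therefore expected from strong and weak sera alike, and curve fitting cannot separate them.

Each step follows from this. The membrane must go, so incubate clarified supernatant in 1% sodium deoxycholate at 37°C for 2 hours. Detergent harms cells, so ultrafilter at 50 kDa, keep the retained virus, and exchange buffer until a matching virus-free blank is harmless. Processing can change infectivity, so titrate afterward in focus-forming units.

Pilot 100 units with fourfold serum dilutions for 1 hour at 37°C. Calculate neutralization as 100 × (1 − foci with serum / foci without serum), and interpolate the reciprocal dilution giving 50%.

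Because the supporting evidence is narrow, first verify that known positive serum neutralizes treated but not mock-treated virus, while preimmune serum neutralizes neither.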